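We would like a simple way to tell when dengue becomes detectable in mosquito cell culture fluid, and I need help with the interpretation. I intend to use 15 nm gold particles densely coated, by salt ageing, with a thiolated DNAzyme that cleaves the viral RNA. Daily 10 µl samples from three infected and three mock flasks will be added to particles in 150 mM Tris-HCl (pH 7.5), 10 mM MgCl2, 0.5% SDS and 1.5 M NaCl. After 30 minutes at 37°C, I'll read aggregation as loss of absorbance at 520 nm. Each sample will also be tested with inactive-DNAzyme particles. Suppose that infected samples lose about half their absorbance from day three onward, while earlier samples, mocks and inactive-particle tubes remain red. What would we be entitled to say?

You could say that dengue RNA became detectable in the culture fluid by this assay on day three and remained so afterwards. That dates the crossing of your detection threshold to between the day-two and day-three samples; virus may have been released earlier, and the signal does not measure infectivity.

Magnesium can aggregate gold particles, but every tube contains the same 10 mM, along with the same salt and SDS. If that were responsible, the mocks, early samples and inactive particles would also lose colour, and they stayed red. The inactive particles also received the same infected fluid, which ties the response to DNAzyme activity and argues against aggregation by cell debris.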